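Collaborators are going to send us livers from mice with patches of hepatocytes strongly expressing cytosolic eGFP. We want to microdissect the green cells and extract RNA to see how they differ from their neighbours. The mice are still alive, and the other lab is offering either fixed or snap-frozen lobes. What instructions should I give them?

Have them send one unfixed liver, treated with sucrose before freezing, and test it before they harvest the rest. Fixed lobes generally yield less and poorer RNA, while snap-frozen ones tend to glow weakly. Sucrose might limit that fading. In mouse cortex, this preparation leaves bright eGFP microglia identifiable after dehydration and gives an RNA integrity number (RIN) above 8, though liver need not follow suit.

Tell them: "Use RNase-free solutions without fixative. Perfuse 20 ml of phosphate-buffered saline (PBS), then 20 ml of PBS containing 20% sucrose. Refrigerate the tissue overnight in PBS containing 30% sucrose. Freeze in −40 °C isopentane, store at −80 °C and ship on dry ice."

At your end, transfer 8-µm sections directly from the freezer through 70%, 95%, 100% and 100% ethanol at a minute per bath. Follow with five minutes in xylene, twice, and vacuum-dry for an hour or longer. Count green cells at 20× and check section RIN. If the cells are obvious and RIN is at least about 8, request the remaining livers the same way.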